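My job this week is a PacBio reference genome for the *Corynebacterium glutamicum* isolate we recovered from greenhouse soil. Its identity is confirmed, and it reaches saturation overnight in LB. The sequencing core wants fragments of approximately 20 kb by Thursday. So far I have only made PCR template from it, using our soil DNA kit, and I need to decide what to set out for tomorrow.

That kit uses beads, which could leave me with 2–8 kb DNA. Simply switching to detergent is unlikely to get through this envelope. What I want is the Zymolyase in our yeast supplies. Its glucanase has no target here, but the powder is a mixture that includes protease, which may help the detergents in.

I'll harvest 25 ml (4,000 × g, 5 minutes) and take it up in 2 ml containing 2% w/v SDS, 2% v/v each of Triton X-100 and Tween-80, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A, plus 0.3 mg of Zymolyase 100T, or 30 units.

First comes 50°C for 30 minutes, intended to favour the protease. Then comes 37°C for 3 hours with occasional gentle mixing, and the lysate should thicken. I'll clean it with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol, using wide-bore tips throughout.

The recipe has little validation, so I'll keep every ingredient and include an enzyme-free control. Fluorometry will give me yield, and a low-percentage gel will show size. Even with 20 kb DNA, reads may be much shorter.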